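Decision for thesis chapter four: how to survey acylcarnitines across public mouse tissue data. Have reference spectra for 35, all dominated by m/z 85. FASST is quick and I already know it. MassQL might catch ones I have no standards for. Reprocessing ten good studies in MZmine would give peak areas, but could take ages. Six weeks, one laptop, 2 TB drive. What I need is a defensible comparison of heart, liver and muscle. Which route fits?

I'd reprocess in MZmine, but only three or four studies, each containing at least two of your tissues and ideally all three. A defensible comparison needs peak areas compared within a study. FASST and MassQL counts largely reflect what each instrument chose to fragment, and spectra dominated by m/z 85 can score well with little evidence for a particular isomer. FASST can also overcount because it scores simplified spectra, so you'd need to rescore every hit against its raw spectrum before tallying.

1. In week one, find studies through ReDU, MetaboLights and Metabolomics Workbench, using FASST for extra leads. Require positive mode, high resolution data with MS/MS, underivatized extracts and about five control mice per tissue. Note fasting and muscle type, since both shift acylcarnitines.

2. In week two, run MassQL on those files for m/z 85.0284 within about 20 ppm, supported by the neutral loss of 59.0735 or the fragment at 60.0808. Check that it recovers your 35 references, then add the new candidates to your target list.

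3. Spend weeks three and four on targeted feature detection, one study at a time, starting at 5 to 10 ppm. This is manageable on a laptop with centroided mzML. Tune on five files first, and check that reversed phase retention rises with chain length and falls with unsaturation.

4. In week five, calculate log fold changes between tissues within each study, accounting for tissues from the same mouse and controlling the false discovery rate. Show agreement across studies in a forest plot, and never pool raw areas. That leaves week six for writing.

Matrix effects differ between tissues, so emphasize relative profiles, such as the long chain share of total acylcarnitine signal. Report annotations by carbon number and unsaturation, since isomers will often be unresolved.

If only one suitable study turns up, analyze it thoroughly and add MassQL detection frequencies per study as supporting evidence. If none does, use MassQL alone and frame the chapter around occurrence.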